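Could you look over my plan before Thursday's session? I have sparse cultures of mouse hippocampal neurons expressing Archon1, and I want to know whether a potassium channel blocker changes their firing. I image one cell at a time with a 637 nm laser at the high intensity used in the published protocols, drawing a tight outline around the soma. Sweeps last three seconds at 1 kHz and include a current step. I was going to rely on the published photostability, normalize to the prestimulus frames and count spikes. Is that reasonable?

Yes, go ahead. Archon1's reputation becomes misleading when a lamp or LED excites it weakly and the signal is averaged over a patch of tissue, with everything else that fluoresces there. Such recordings can be dim and lose several percent within seconds. You are measuring individual cells under strong red laser light, which is the setting its reputation comes from, so the published photostability is a reasonable guide.

1. Average the pixels within each soma outline, and subtract a nearby cell-free region to remove camera offset and local background.
2. Take F_0 as the mean of the frames before the current step, and calculate ΔF/F = (F − F_0) / F_0.
3. Detect spikes with a threshold set from the prestimulus noise, using the same rule before and after the blocker.
4. Keep laser power and current steps constant, and compare spike counts within each cell, with vehicle-treated cells as controls.

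Look over the raw traces for focus changes and unhealthy cells as you normally would. You do not need extra indicator comparisons or a special drift correction to count these spikes.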